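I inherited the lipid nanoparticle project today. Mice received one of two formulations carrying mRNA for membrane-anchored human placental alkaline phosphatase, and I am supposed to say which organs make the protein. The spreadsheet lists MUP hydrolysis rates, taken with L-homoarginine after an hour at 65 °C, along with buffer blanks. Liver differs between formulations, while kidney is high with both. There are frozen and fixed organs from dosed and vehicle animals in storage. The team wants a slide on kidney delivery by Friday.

Before I draw anything, I need to know what an undosed kidney reads. I would like to assume that heat and homoarginine leave only the reporter, but mouse kidney can keep plenty of native phosphatase activity through both. That would happen whatever the carrier, and it could explain why both formulations look good. The blanks cannot tell me, and the published evidence is too slight to supply a number.

So I will thaw organs from several vehicle mice and run them beside the dosed ones. I will calibrate against placental enzyme, correct for protein, and take dosed minus vehicle for each organ, with confidence intervals.

I also need independent evidence. Reporter mRNA is a poor choice here, since I could detect cargo that was never translated. I will stain fixed pieces and sections, including vehicle and known positive tissue.

The slide will claim kidney expression only if I find both an excess and staining. Matching high readings without staining mean background, though faint expression could be buried in it. If the controls are unfinished on Friday, I will label kidney unresolved.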